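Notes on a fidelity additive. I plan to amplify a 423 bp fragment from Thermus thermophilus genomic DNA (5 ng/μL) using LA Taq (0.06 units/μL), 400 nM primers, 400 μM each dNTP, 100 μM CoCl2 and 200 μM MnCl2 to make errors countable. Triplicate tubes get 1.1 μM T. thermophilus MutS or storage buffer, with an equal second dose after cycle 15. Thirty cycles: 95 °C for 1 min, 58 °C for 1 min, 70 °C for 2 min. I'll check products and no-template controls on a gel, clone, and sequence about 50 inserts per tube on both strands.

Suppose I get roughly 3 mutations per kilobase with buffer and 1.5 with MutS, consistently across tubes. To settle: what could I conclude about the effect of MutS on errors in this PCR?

The obvious reading is that MutS roughly halves the mutation frequency in the product. About 150 inserts of 423 bp give roughly 63 kb per condition, so I would be comparing around 190 mutations with 95. That gap is far beyond counting noise, it repeats across tubes, and reading both strands makes sequencing errors an unlikely source.

Could MutS be altering the result through the nucleotide pool? It can hydrolyse dATP, and a large loss from the starting 400 μM would leave the four nucleotides unequal. To explain my result, though, that loss would have to make copying more accurate. A shortage of dATP favours wrong insertions opposite template T, including the G insertions that Taq already makes readily. Any appreciable depletion should therefore add mutations to the MutS tubes and hide some of the benefit. It would not plausibly produce a halving.

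Depletion severe enough to stall amplification could lower the count by reducing the number of doublings. However, going from this much genomic template to a strong band takes roughly 14 doublings, and halving that would leave about a hundredfold less product, which would be obvious on the planned gel. Manganese, cobalt, storage buffer and the addition after cycle 15 are shared by both conditions.

The straightforward reading holds. I could conclude that adding MutS cuts the errors recovered in this PCR product about twofold, from roughly 1.3 to 0.6 mutations per insert, under these deliberately error-prone conditions. That is consistent with MutS binding newly formed mismatches and hindering their extension.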